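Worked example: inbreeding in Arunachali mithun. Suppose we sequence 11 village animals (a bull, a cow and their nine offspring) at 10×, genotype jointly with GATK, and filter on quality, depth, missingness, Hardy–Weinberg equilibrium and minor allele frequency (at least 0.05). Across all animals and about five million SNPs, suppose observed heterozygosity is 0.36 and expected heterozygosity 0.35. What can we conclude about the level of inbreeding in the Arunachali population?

The inbreeding coefficient F = 1 − Ho/He compares observed heterozygosity with that expected from random mating. Expected heterozygosity is calculated from the sample's allele frequencies, so F describes the population only if the sample represents it.

Here the nine offspring merely carry copies of their parents' chromosomes. The eleven animals contain at most four independent haplotypes at any locus, and five million SNPs just describe those four more precisely. With unrelated, non-inbred parents, the family's expected heterozygosity would be roughly three quarters of the population's, while observed heterozygosity would not fall correspondingly. That alone pushes F towards roughly −0.3, a bias larger than the inbreeding we would usually hope to detect. Keeping only SNPs that vary within the family also inflates both per-SNP heterozygosities.

The arithmetic gives F = 1 − 0.36/0.35, or about −0.03. It is tempting to read this as negligible inbreeding, but zero is the wrong benchmark for one family. The heterozygote excess is actually smaller than expected, which warrants checking the pedigree, missed heterozygotes at 10×, and sites removed by the Hardy–Weinberg filter.

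We cannot determine the Arunachali population's level of inbreeding from these figures. Runs of homozygosity, called without the frequency and Hardy–Weinberg filters, could estimate inbreeding in these particular animals. A population estimate needs a few dozen animals sampled across villages and herds, avoiding clusters of close relatives.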